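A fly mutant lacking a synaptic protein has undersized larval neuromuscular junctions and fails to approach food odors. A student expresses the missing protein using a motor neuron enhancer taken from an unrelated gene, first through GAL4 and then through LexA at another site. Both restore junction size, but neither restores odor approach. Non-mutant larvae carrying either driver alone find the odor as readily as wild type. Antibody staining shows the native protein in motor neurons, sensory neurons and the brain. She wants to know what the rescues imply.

Start from what determines a rescued animal's performance. As rough bookkeeping, write R = W − U − D, where W is wild-type performance, U is the mutant deficit left uncorrected, and D is any deficit caused by the driver.

The observed shortfall is therefore W − R = U + D. Reading it as uncorrected gene function requires D to be near zero. That can fail when a driver carries an enhancer from the gene being rescued, since such a fragment can disturb one phenotype alone and do so in both GAL4 and LexA constructs.

Here the enhancer comes from an unrelated gene. Moreover, driver-only larvae, whose performance is W − D, match wild type. Thus D is about zero, and W − R = U. The ordinary reading holds: this motor neuron expression is sufficient for junction size but insufficient for odor approach.

She should next try rescue with sensory and brain drivers, using routine controls, and confirm any successful site by knockdown. If wider coverage fails, she should examine timing, dose, isoform and background.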